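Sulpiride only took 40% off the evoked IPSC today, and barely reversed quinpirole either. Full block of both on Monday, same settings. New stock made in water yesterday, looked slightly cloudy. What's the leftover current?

The leftover is almost certainly unblocked D2 current, since quinpirole barely reversed either. Sulpiride free base dissolves poorly in water, so the cloudy stock probably delivered much less drug than I intended.

I'll discard it and make 10 mM in DMSO (3.4 mg/mL), check that it's completely clear, and freeze aliquots at −20 °C. Diluting 1:10,000 gives 1 µM with only 0.01% DMSO. If I need an aqueous stock, I can dissolve the powder in a little dilute HCl before bringing it to volume. Filtering the cloudy stock would just remove the undissolved drug. I'll also check that I used the same bottle, since the racemate is about half as potent as the S form.

On the next cell, 1 µM from fresh stock should abolish the IPSC within about ten minutes. Any of Monday's stock would make an even quicker test. If current remains, I'll check that the drug line is flowing, then try 100 nM eticlopride. Only if something survives that is it worth testing for a GABA-B component with 300 nM CGP 55845.

Today's sulpiride measurements are out because the concentration is unknown, but the baselines before the first application are still usable.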